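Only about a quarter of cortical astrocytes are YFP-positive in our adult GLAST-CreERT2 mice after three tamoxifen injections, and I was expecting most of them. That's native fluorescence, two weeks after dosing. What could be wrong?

My first bet is that you're undercounting, because native YFP is dim in fixed brain, especially from R26R-EYFP. I'd check these in order.

1. Detection may be the limit. Stain spare sections with chicken anti-GFP at about 1:1000 overnight, and count against Sox9, since GFAP misses most cortical astrocytes. If the fraction jumps, stain routinely and keep post-fixation to a few hours.
2. Three injections may be too few. If staining changes little, give 75 to 100 mg/kg daily for five days. Make it fresh at 20 mg/ml in corn oil, fully dissolved at 37°C and protected from light. Your two-week wait is fine.
3. The reporter may recombine poorly. Ai14 recombines more readily and is bright without staining, but include oil controls for leak.
4. The driver may be the ceiling. The GLAST knock-in and BAC lines differ, and cortical labelling can be patchy, so check which one your expectation came from. Strong labelling in Bergmann glia from the same brains suggests the drug worked and cortical CreER is limiting.

If staining and five doses still leave you short, Aldh1l1-CreERT2 is the usual choice for near-complete coverage. If you're also deleting a floxed gene, measure its loss directly, since the reporter won't reliably predict it.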